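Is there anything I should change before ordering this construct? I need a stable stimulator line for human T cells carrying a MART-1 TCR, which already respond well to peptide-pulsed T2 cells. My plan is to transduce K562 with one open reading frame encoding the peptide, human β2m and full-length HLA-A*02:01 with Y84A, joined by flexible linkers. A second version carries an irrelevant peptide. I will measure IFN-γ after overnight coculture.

Your IFN-γ signal will arise when the tethered peptide sits in the groove and engages the TCR, with Y84A making room for the linker. Recognition can fail completely when Y84A or a disulfide trap is used in an HLA-A2/H-2Kb chimera built with mouse β2m. For that chimera, start with human β2m, native Y84 and H74L, although which change matters is unknown. Your heavy chain and β2m are both entirely human, so you have a conventional single-chain trimer. Order it as planned, confirm surface expression and compare responses against your irrelevant-peptide control.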